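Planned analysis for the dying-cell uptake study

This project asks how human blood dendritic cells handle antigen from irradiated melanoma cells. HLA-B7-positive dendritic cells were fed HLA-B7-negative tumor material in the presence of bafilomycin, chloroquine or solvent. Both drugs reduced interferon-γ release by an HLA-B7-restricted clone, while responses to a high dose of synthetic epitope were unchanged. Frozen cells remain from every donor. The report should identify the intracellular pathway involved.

A quick verdict of "endosomal processing" could blame acidification for an effect of having fewer HLA molecules. Chloroquine can reduce surface HLA-A2 without weakening a high-dose epitope control, probably because that control is saturating. Support for this is slim and comes from monocyte-derived cells, so we will test our own allele and both drugs.

The primary check will be surface HLA-B7, stained after exposures identical to those in the functional assay. Each donor's retention will equal background-subtracted signal with drug divided by background-subtracted signal with solvent. We will also retest each drug at an epitope dose matching the tumor-induced response. Wherever retention falls, the report will state that processing and HLA availability cannot be distinguished.

Pathway assignments will rest on epoxomicin, MG132 and cathepsin S inhibition, provided HLA-B7 and viability are preserved. Cultures given LPS together with tumor material will be analyzed separately from those without it, since TLR4 engagement may introduce proteasome dependence. Inhibition by both proteasome drugs will prompt confirmation by TAP blockade.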